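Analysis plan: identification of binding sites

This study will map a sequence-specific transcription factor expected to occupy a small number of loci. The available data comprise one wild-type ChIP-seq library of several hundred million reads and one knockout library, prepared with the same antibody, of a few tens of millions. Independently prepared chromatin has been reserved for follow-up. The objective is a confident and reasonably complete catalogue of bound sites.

Primary calling will use five random ChIP subsets, drawn before deduplication at 1 to 1.5 times control depth (fraction = target reads / total reads). MACS2's built-in scaling does not substitute for this step: at depth ratios around tenfold or greater, an intact library can yield roughly half as many peaks.

Each subset will be called against the knockout at q = 0.05. Because the supporting evidence is narrow, covering one factor and an early software version, the intact library will also be called to measure any loss. If it yields fewer peaks, it will not define the catalogue.

Completeness will be assessed by recalling subsets with `-p 0.001 --scale-to large --nomodel --extsize L`, with fragment length L estimated by strand cross-correlation. Peaks consistently passing an irreproducible discovery rate of 0.01 in pairwise comparisons will be checked against the primary calls. Discordance will prompt testing of other depths.

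Sites found only by inspecting tracks near related genes will be reported separately. Since subsets share artifacts, validation will use ChIP-qPCR on the reserved chromatin, relative to knockout.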